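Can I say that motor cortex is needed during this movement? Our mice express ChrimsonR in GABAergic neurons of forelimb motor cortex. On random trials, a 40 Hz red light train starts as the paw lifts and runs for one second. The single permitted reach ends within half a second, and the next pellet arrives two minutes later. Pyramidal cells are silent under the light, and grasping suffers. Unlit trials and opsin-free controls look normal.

**Best answer:** Yes. Driving interneurons quickly through ChrimsonR can keep cortex suppressed after the light ends. That misleads people when the behavior also depends on a later epoch, as when they illuminate a delay and score the subsequent choice. They need the lowest pulse rate that fully silences the region.

Your reach is over while the light is still on, and the next comes two minutes later. Nothing happening after light offset can explain a grasp that has already failed. Compare lit and unlit trials within mice and report the effect as usual.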